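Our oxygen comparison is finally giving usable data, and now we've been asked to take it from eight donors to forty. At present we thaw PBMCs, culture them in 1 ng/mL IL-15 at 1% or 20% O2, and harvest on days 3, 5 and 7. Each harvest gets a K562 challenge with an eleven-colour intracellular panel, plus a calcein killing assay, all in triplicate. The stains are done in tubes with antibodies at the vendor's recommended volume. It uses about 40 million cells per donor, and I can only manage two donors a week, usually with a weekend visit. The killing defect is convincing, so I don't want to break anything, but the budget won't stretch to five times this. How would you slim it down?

I'd keep one harvest, day 3, provided the killing defect is already clear then in your eight donors. Monday to Friday then covers everything. By day 7, CD107a can equalise and IFN-γ reverse, probably in part because the air controls divide and lose cytokine output. Killing stays impaired, so if it needs longer, run only calcein on day 7.

- Stain in 96-well plates with titrated antibodies, often a quarter to half the vendor's volume.
- Run single flow wells, since donors provide the replication, but keep unstimulated controls and the cheap calcein triplicates.
- Drop markers you haven't used, keeping viability, CD3, CD56, CD107a and IFN-γ.
- Batch four to six donors, with both oxygen arms together and a frozen reference donor.

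That should need about 10 million cells per donor. Leave IL-15, culture density and killing ratios alone, and reserve one serum lot. First run three previous donors both ways, and restore anything whose loss shrinks the defect.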